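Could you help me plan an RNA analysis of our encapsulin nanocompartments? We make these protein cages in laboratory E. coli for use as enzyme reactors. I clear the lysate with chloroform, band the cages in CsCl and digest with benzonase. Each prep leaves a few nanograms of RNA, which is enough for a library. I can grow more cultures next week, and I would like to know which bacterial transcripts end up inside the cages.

Nuclease-resistant RNA in a gradient fraction can come from cellular complexes that band there without any cage. Next week, grow three empty-vector cultures alongside three producing cultures, and process equal cell numbers identically. Collect each control at the cage band's position, however clear it looks. Sequence both sets and compare them in edgeR, initially keeping well-counted transcripts with at least eightfold enrichment and adjusted p below 0.01. Confirm these by RT-qPCR on equal fraction volumes, and treat them as candidates until enclosure is tested. I cannot predict your bacterial background, but these controls will measure it.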